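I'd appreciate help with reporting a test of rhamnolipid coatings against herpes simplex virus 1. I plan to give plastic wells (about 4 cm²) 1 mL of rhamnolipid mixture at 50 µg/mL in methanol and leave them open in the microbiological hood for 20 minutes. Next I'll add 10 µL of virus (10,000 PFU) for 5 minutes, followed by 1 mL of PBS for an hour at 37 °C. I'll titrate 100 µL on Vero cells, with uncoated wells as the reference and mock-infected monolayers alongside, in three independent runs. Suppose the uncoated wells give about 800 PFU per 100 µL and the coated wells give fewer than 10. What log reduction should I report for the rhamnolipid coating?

A fall from 800 to fewer than 10 PFU is more than 80-fold, or over 1.9 logs, but crediting that to the coating requires the methanol to be gone. One millilitre over 4 cm² is 2.5 mm deep. At the bottom of a well, cooling as it evaporates, that would take roughly an hour or more to dry, so much of it will probably remain at 20 minutes.

Your 10 µL of virus would then enter concentrated methanol, which readily inactivates enveloped viruses within 5 minutes. Even 0.3 mL remaining would leave over 20% methanol during the hour in PBS. The uncoated wells receive no solvent, and mock-infected monolayers cannot reveal damage to virions, so you could get this result with an inactive rhamnolipid.

Dry the wells completely, for example overnight, and repeat with methanol-only wells dried alongside. Check that these recover about 800 PFU and use them as your reference. Until then, you have no log reduction to report for the coating, only a greater than 1.9-log loss that methanol alone could explain.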